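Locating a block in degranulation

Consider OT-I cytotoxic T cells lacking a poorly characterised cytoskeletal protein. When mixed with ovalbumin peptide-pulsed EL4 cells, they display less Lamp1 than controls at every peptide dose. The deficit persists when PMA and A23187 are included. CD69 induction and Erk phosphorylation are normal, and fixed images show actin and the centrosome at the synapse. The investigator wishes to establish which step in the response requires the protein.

These observations seem to leave only granule delivery or fusion, but cells lacking talin, the link between integrins and actin, behave the same way. The drugs replace early receptor signals while leaving robust secretion dependent on integrin-mediated contact. None of the normal readouts shows that this contact works.

1. Separate drug-induced from target-dependent secretion. Prepare unstimulated, drugs-only, targets-only and combined wells, using 10 ng/mL PMA, 1 µM A23187 and a peptide series. Include LFA-1-blocking antibody at 10 µg/mL and a matched isotype. Read Lamp1 and CD69 at 90 minutes.

2. Subtract drugs-only Lamp1 from combined Lamp1 for each genotype. This comparison matters most. Selective loss of the remainder suggests defective contact, whereas a lower drugs-only signal suggests defective secretion. The latter reading requires a control response well above background.

3. Count conjugates. Label the partners in different colours, mix them 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive cytometer events by total T cell events. Synapse images cannot substitute, because they show only cells that attached.

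4. Stimulate with peptide-MHC beads, with or without ICAM-1. The ligands must occupy the same bead to cooperate. Failure to benefit from ICAM-1 points to the LFA-1 pathway.

5. Where integrins are implicated, measure both adhesion to ICAM-1 and pulling on DNA tension probes. The two can diverge: the talin head alone restores some adhesion without restoring pulling or degranulation.

Reports from different laboratories are not uniform, so use the control wells to confirm this dependence in your cultures. Check the targets for ICAM-1 too, since resistance to LFA-1 blockade can reflect the use of other integrins.

Study transport, docking and fusion once contact is shown to be intact. Meanwhile, conclude only that the protein supports target-induced degranulation and that bypassing proximal signalling does not compensate for its absence.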